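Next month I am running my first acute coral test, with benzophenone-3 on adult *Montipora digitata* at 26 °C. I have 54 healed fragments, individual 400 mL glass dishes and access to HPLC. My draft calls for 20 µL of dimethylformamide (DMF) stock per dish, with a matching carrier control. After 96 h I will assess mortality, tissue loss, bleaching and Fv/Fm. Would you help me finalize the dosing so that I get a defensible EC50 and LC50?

The main change I would make is to remove the DMF. Your 50 µL/L is half the standard limit, but it can already provoke this species into ejecting mesenterial filaments, its digestive threads. Your chosen endpoints may register nothing even at 1,500 µL/L, so a stressed carrier control could pass.

Instead, stir excess benzophenone-3 in seawater in a glass flask at 26 °C for at least 48 h. Let it stand for an hour or longer, then pipette out the middle 80%, avoiding crystals. Dilute from this saturated solution, with six fragments per level and spacing guided by a pilot.

Refresh the dishes on day two and run fresh and aged samples on the HPLC. Expect roughly half to three quarters of nominal, and fit your curves to mean measured concentrations.

If you have to keep DMF, add no more than about 2.4 µL per dish (6 µL/L). The evidence is too thin to call that safe, so score filament ejection and deep polyp retraction under a stereomicroscope, and cut back if carrier controls exceed seawater controls.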